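A faint band would have fooled me into declaring import a failure. A tagged protein sent into plant peroxisomes, small compartments within the cell, can deliver its RNA cargo well and yet be barely detectable there. Possibly the tag hastens its destruction or exit.

I'd also have misread low bacterial counts inside macrophages as efficient killing. Some strains get out alive, only to die in the antibiotic bathing the cells. Plating briefly antibiotic-free medium reveals them.

Both measurements count only what stays.

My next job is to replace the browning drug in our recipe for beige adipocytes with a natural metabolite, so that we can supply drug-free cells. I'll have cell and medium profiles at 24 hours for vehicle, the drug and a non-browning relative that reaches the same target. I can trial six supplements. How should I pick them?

These cell extracts will also show only what stays. A useful metabolite could be as faint as that protein, with the medium receiving it as it does the bacteria. If I shop among increases, I may miss my supplement. Here the likely obstacle outside is dilution, so I need to change how I read the data.

A metabolite can decline in treated adipocytes and still substitute for the drug, possibly because they export it. Other declines may just be consumption or reduced synthesis. I'll therefore list changes of either sign, headed by those that the drug causes and its relative doesn't. I'll search the raw medium files for each, with no intensity floor, and favour any that rise. The top six get a dose series for browning and viability.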